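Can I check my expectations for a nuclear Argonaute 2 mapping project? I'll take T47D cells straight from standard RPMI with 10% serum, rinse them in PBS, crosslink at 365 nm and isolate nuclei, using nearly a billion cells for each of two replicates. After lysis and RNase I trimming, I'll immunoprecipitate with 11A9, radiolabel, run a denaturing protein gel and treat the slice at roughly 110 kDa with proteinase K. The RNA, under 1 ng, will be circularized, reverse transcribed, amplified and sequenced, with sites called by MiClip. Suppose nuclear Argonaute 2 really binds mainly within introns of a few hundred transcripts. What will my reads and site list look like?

The step that governs everything downstream is what absorbs your crosslinking light. Ordinary RNA bases absorb near 260 nm and hardly at all at 365 nm. Crosslinking at 365 nm relies on a photoreactive nucleoside such as 4-thiouridine having been incorporated during growth. Cells taken straight from standard RPMI and serum have none, so essentially no RNA will become covalently attached to Argonaute 2. A billion cells won't compensate, since background scales up too.

The immunoprecipitation can still look successful, because 11A9 will recover Argonaute 2 with its tightly held guides and perhaps some paired targets, which can take up label. The denaturing gel then separates these RNAs from the protein, and they run far below your 110 kDa slice. You could see a good western signal with little or no specific radioactive band.

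Getting a library wouldn't be reassuring either. Circularization and amplification can turn traces of stray RNA into plenty of reads, and MiClip can mistake variants or reverse transcription errors within those clusters for crosslink mutations. Because nuclear RNA is rich in introns, some of this background could even resemble your hypothesis.

As written, expect a poor, heavily duplicated library of rRNA, snRNA, snoRNA and other abundant fragments, with some stray microRNAs and reagent contaminants. There should be no crosslink-specific excess of T-to-C changes. The site list will be sparse or spurious and won't recover your few hundred intronic targets, although abundant contaminants may recur in both replicates.

To fix it, grow the cells with roughly 100 µM 4-thiouridine for about 16 hours before irradiation and call sites from T-to-C conversions. Alternatively, crosslink unlabelled cells at 254 nm and use the corresponding deletion-based analysis. Before scaling up, confirm a UV-dependent, RNase-sensitive radioactive band that is absent from an IgG control.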